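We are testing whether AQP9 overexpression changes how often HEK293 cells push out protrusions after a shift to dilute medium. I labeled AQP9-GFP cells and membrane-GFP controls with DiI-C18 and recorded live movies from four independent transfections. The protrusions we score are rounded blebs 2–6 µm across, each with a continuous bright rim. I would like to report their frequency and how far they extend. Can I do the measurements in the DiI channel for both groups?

Yes, use DiI for both. The dye becomes a concern when an overexpressed membrane protein produces tubules around 100–200 nm wide, which it may label only partway. Those experiments need the protein's tag as a reference, or the induced protrusions can be selectively undercounted. Your blebs are micrometers across and completely outlined, so you can already see the boundary you need. Fixation can deplete fine protrusions on AQP9 cells, but your movies involve no fixative.

Have someone rename the files so that you score them blind. Choose transfected cells by a common rule, and analyze the same time window after the medium change. Follow each bleb across frames so that it is counted once, then divide the number of new blebs by the minutes observed for each cell. Measure extension from the original cell contour to the bleb's outer rim at its largest.

Average those values within each transfection, compare the groups across your four repeats, and describe the outcome as bleb frequency and extension.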